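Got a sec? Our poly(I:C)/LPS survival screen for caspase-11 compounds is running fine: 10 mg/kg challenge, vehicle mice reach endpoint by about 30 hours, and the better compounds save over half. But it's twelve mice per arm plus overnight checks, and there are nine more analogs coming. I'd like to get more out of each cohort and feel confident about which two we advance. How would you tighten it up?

Check your challenge first. At 10 mg/kg, death can still require TLR4 despite priming, so TLR4 blockers could score as hits. If primed Tlr4 knockouts survive it, pilot around 25 mg/kg in PBS, as the threshold may vary by colony and lot. Take the lowest dose that reliably brings them to endpoint while Casp11 knockouts keep an advantage.

Then rank the nine with a short pharmacodynamic study and reserve survival for the best three, which removes most of the overnight work.

1. Triage on cell potency, solubility and mouse exposure. Drop analogs whose free concentrations won't stay above the cell IC50, and counterscreen against caspase-1 and TLR4 signaling.

2. Validate an early readout using vehicle, Casp11 knockouts and known strong and weak compounds. Try temperature and plasma IL-1β and IL-18 four to six hours after LPS. Existing records or banked plasma may already show what predicts survival.

3. Screen at one dose with five or six mice per analog, adjusting for the variability you find. Share vehicle and reference arms within each run, randomize within cages and score blind. Keep the same LPS and poly(I:C) lots.

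4. Measure drug in the terminal plasma, which separates weak activity from poor exposure. If several tie, retest at a third of the dose.

5. Confirm the finalists in wild-type and Tlr4 knockout survival, followed beyond 48 hours and split across two independent cohorts. Analyze time to humane endpoint stratified by cohort. Full inhibition may now save only a quarter, so size groups from the pilot.

Twelve per arm can't reliably distinguish similar survival rates, so choose your two on exposure, biomarker suppression and tolerability too, with criteria fixed beforehand. If the early readout fails to separate your known compounds, keep survival with shared controls, and use temperature transponders to validate an earlier humane endpoint.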